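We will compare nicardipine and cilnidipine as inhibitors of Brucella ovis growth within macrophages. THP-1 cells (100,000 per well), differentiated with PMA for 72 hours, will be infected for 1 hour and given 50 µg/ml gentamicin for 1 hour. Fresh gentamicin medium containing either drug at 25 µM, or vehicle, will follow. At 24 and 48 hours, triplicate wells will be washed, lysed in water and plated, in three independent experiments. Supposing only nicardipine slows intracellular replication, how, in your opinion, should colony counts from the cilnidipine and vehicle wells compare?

Let's start with what a colony represents: a live bacterium that stayed sheltered from gentamicin, inside a macrophage that stayed attached through the washes. We add the drugs only after uptake and the initial gentamicin kill, so all wells start with the same intracellular load. Later counts can differ through replication, bacterial killing or loss of host cells.

Host cell loss deserves a look. If cilnidipine killed or detached macrophages, we would wash their bacteria away or expose them to gentamicin, and counts would fall with no change in replication. How much damage would that take? A twofold drop needs roughly half the infected cells to be lost, and a tenfold drop needs about 90%. Although 25 µM is well above what blocks calcium channels, these lipophilic drugs bind heavily to protein, so the free concentration in ordinary serum-containing medium will be much lower. PMA-differentiated THP-1 cells are also firmly adherent and no longer dividing, so an antiproliferative effect would not thin the layer. Modest loss is possible, but wholesale loss is unlikely. We can confirm that with a count of attached, viable cells in parallel infected wells, which would also support the nicardipine result.

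We might also wonder about gentamicin slowly entering the cells by pinocytosis over 48 hours. That could dampen growth, particularly if we keep it at 50 µg/ml, but the cilnidipine and vehicle wells get the same exposure. It would mainly narrow our window for seeing inhibition, and we have no particular reason to expect it to separate these two groups.

So we should expect cilnidipine and vehicle wells to give about the same colony counts at both 24 and 48 hours, rising together as the bacteria replicate. Nicardipine wells should fall below both, probably most clearly at 48 hours.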